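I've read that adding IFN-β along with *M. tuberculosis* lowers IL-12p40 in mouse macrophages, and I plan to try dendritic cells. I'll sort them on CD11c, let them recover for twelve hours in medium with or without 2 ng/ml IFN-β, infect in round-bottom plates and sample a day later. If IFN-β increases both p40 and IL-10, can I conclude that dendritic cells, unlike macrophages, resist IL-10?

That comparison changes the treatment history along with the cell type. Prior exposure can condition any responsive cell, so a difference that seems to belong to a lineage may really belong to the timetable.

Your dendritic cells would have half a day with interferon before infection, while the macrophages you read about had none. You could therefore announce as a dendritic cell peculiarity something that macrophages also do.

Macrophages given IFN-β 8–12 h early make more p40, TNF-α and IL-10 together, probably through priming, although simultaneous addition suppresses the first two. That finding is thinly supported, and whether it extends to dendritic cells needs testing.

Run both cell types side by side, each with IFN-β twelve hours early, at infection, or omitted. Match the washes, infect and harvest together, and normalise to each type's untreated infected wells. If timing explains the rise, both should switch to suppression with simultaneous addition. Before saying anything about IL-10 resistance, also block its receptor on each schedule and compare proportional changes in p40.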